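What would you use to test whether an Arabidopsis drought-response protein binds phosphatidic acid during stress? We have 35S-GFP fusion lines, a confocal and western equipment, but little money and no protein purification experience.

I'd use liposome co-sedimentation with extracts from your GFP lines, which needs no purification.

1. Extract control and dehydrated seedlings without detergent, and preclear at 100,000 g.
2. Incubate for 45 minutes with about 200 µg of phosphatidylcholine liposomes containing 0 or 20% phosphatidic acid (PA), plus a phosphatidylserine version to control for charge.
3. Pellet, wash and blot for GFP, including free GFP and no-liposome controls.

Without an ultracentrifuge, large multilamellar liposomes pellet in a microfuge. PA spotted on nitrocellulose is cheaper, but prone to false positives.

Extracts can't prove direct binding or show that it happens in cells, so also image roots in 300 mM sorbitol for membrane recruitment. Sensitivity to 0.4% 1-butanol, but not tert-butanol, implicates phospholipase D-derived PA. Counterstain with FM4-64, because shrinking cytoplasm can mimic recruitment.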